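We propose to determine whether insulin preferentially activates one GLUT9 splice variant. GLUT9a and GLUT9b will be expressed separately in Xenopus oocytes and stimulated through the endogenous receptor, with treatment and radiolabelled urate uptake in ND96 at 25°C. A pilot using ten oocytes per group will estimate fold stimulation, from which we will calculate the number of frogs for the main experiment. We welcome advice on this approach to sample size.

Review: Your calculation assumes that the pilot's effect size belongs to the proteins. When the expression host transmits the stimulus, however, that size can depend heavily on what the cells are sitting in. Adding replicates under unfavourable conditions only makes a muted response more precise.

In your pilot, I would expect little or nothing from GLUT9a and a rise of perhaps a quarter from GLUT9b. You might then commit many frogs to establishing a preference for GLUT9b that does not survive a small change of saline. The ingredient responsible is ND96's 2 mM K⁺, which probably limits the oocyte's insulin signalling. Without it, GLUT9a rises about threefold and GLUT9b less than twofold.

Please settle the medium before the numbers. Conduct both the 30-minute insulin exposure and the 60-minute uptake in K⁺-free solution, replacing KCl mole for mole with NaCl. Keep ND96 as a comparison, and budget for untreated and water-injected groups in both solutions from every frog.

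Also reconsider fold stimulation as the sole endpoint. K⁺ removal leaves GLUT9b with much greater basal uptake, so unequal ratios can accompany similar increments. Estimate both quantities and their between-frog variation from background-subtracted pilot data, size the main experiment for both, and restrict any claim of preference to the buffer and measure used.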